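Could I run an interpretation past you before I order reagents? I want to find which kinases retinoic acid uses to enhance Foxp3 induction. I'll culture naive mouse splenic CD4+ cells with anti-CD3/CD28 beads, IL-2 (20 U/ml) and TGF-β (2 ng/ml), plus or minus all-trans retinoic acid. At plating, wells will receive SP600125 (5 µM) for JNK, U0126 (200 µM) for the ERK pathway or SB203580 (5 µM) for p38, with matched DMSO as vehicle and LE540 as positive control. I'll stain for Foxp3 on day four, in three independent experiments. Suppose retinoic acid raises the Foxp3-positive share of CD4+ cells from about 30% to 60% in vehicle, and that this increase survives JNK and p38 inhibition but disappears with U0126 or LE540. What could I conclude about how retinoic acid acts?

I'll start by comparing each dose with what its target needs. SP600125 and SB203580 at 5 µM are in their usual ranges. U0126 inhibits purified MEK at roughly 0.1 µM and largely shuts down cellular ERK activation at about 10 µM. At 200 µM, I am twentyfold beyond that, so the extra drug adds little MEK inhibition while inviting off-target effects, mitochondrial stress and precipitation. Four days at that dose will probably leave naive T cells arrested or dying. Matched DMSO cannot reveal those effects, and a 10 mM stock would itself mean a harmful 2% solvent.

Timing matters too. ERK signals within minutes of receptor engagement, while Foxp3 induction takes days and requires activation. Blocking it heavily from plating could leave retinoic acid with no responsive cells to act on. The increase would then vanish whether or not retinoic acid uses ERK, and a Foxp3 percentage would hide the cell loss.

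I could conclude that the enhancement probably requires retinoic acid receptors, given LE540, and tentatively that JNK and p38 are dispensable, provided their inhibition is confirmed. I could not conclude that it acts through ERK. I would titrate U0126 over roughly 1 to 10 µM, check phospho-ERK, and confirm with PD0325901, also trying addition after the first day. Each condition needs live counts, division and CD25 measured with and without retinoic acid. Losing the enhancement in healthy, activated cells that retain baseline Foxp3 induction would support an ERK requirement.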